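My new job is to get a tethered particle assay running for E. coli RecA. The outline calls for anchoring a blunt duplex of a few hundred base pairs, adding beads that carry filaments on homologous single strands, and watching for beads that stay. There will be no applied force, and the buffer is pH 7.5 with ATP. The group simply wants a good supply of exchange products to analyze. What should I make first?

The target needs redesigning before I make anything. Even at pH 6.5, a short blunt duplex yields only about a third of the stable tethers that a tailed one does. At our pH I'd expect next to nothing, although that expectation comes from bench experience. We aren't asking how exchange starts inside intact duplex, so I have no reason to keep those ends.

I'll design a 5′-digoxigenin anchor complementary to the whole 5′-biotin invading strand. A shorter outgoing strand will cover its middle, leaving 35–40 nucleotides free on either side. Each strand can come from PCR with the unwanted strand's primer phosphorylated, followed by lambda exonuclease digestion. I'll gel-purify the strands, anneal anchor to outgoing strand, and gel-purify the pair.

After 15 minutes of recording, I'll wash with buffer lacking RecA and nucleotide. Of the encounters lasting over 200 ms, roughly 10–20% should leave a tether, against a background of 1–3%. About two thirds of those tethers should match a full-duplex standard in Brownian motion, and those are the ones I'll pass on as products.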